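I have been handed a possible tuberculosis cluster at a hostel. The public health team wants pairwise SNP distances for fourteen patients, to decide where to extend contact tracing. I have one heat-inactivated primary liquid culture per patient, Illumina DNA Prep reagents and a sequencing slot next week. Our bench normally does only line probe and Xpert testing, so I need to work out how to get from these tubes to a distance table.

My distances depend on good coverage, so extraction comes first. I would instinctively dismiss our GenoLyse kit because tagmentation needs double strands and alkali separates them. However, with ethanol precipitation and an equal-volume AMPure XP clean-up, it can rival CTAB. Evidence is sparse, so I will try spare aliquots first, checking a roughly 600 bp mycobacterial PCR, library quality, mapping and depth. Xpert buffer is no substitute, since even plentiful DNA from it can fail. I will also check SNP calls against matched CTAB extracts before reporting links.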